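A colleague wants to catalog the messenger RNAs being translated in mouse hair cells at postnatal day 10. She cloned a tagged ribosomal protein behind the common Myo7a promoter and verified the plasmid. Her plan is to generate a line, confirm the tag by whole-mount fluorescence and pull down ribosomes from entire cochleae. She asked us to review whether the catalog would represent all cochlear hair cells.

Most people would reach for this promoter too, because MYO7A antibodies stain every hair cell. However, it reflects only the canonical isoform. Her pulldown would be dominated by inner hair cells, with a small contribution from apical outer hair cells and almost none from basal ones, whose MYO7A likely originates at a separate start site. She should swap it for a Cre-dependent CAG construct with Gfi1-Cre. Before pooling tissue, she should look for the tag in outer hair cells of every turn and check which other cells carry it.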